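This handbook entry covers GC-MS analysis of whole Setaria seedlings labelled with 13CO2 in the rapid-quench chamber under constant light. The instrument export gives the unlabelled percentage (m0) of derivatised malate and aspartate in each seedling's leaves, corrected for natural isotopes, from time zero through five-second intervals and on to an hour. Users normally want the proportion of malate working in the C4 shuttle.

1. Record 100 minus plateau malate m0 as a maximum, because non-photosynthetic malate can also label within minutes.
2. Check that aspartate m0 heads towards zero in one phase, because it serves as the clock for active malate.
3. Regress malate m0 on aspartate m0 for individual seedlings from 0–20 s, before slower pools contribute much.
4. Report 100 minus the intercept as the active percentage, because the intercept represents malate outside the fast pool.
5. Compare the two values for each experiment, because labs' findings vary and the difference may be minor.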